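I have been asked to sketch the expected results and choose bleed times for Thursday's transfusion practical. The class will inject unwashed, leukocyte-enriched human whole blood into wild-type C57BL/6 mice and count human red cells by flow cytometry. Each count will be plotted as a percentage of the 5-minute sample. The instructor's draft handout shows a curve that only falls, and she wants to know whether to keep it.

The product makes me pause, because in NSG mice it tends to give a rising curve. In those animals, human cells are partly sequestered by 5 minutes and seem to return over the following 2–4 hours, which pushes normalized values above 100%.

That requires the missing cells to survive long enough to come back. Our recipients are wild-type mice with intact immunity, and they rapidly lyse human red cells. Lysed cells cannot return, so I have no reason to draw a rebound.

I will keep the falling curve and the ordinary calculation, which is 100 times the frequency at each bleed divided by the frequency at 5 minutes. I will label the axis as a percentage of that sample and have the students record raw counts too, since even the first may be low. Bleeds should be clustered early, because late ones will probably contain almost no human red cells. Doses and body weights will be matched as usual. I can tell the instructor that her drawing has the right shape.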